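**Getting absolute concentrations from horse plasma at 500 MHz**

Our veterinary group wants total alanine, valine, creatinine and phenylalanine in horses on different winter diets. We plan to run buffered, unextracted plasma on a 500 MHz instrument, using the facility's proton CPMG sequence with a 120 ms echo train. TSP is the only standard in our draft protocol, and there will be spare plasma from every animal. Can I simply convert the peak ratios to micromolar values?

Check a few samples against extracts first. Proteins such as albumin widen metabolite lines and reduce their CPMG areas, which can leave plasma values 30% low or occasionally halved. Expect some loss in your horses, though its size at your settings needs measuring. Albumin also takes signal from TSP, so don't quantify against it.

1. Add a known amount of formate, which is one option for both concentration and shim reference. Should any tubes be run without it, natural formate may serve for the shim term if its peak is measurable, but never for concentration.
2. Split a few plasmas. Run one portion intact, and extract the other with methanol after adding a recovery standard. Your four targets are nonvolatile and suit this comparison.
3. If intact and extracted values agree to about 10%, keep the intact values as they are.
4. Otherwise, record well-shimmed, protein-free standards under matching conditions, and measure full widths at half maximum in Hz. For each resolved peak, calculate `excess = (metabolite width in plasma − in standard) − (formate width in plasma − in standard)`.
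5. Try `total = visible × (0.567 × excess + 0.9984)`. Those coefficients are for 600 MHz and 80 ms with added formate and TSP, so adopt them only if they bring your values into line with the extracts.
6. If a gap persists, try fitting your own slope instead of scaling it by 120/80. Titrate 0–18 g/L albumin into 6.025 mM TSP containing formate. Regress protein-free TSP area divided by observed TSP area against shim-corrected TSP broadening. If that slope carries over to your metabolites, the recalculated values will match the extracts and you can use it.

No multiplier will rescue a peak that is missing or heavily overlapped, so those need a different assay.

Put formate in the protocol now, and let the split samples decide which calculation you use for the herd.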